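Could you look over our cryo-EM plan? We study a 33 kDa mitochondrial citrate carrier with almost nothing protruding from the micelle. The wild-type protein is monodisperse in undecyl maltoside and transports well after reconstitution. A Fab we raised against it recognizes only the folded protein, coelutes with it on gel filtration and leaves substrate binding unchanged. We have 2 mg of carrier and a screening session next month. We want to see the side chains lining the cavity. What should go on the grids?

Freeze the wild-type carrier with your Fab.

Construct engineering becomes necessary when a protein this small has no binder to align on. A BRIL fusion can then disappoint, because its junctions may bend and blur the target. In that position, I would graft in a nanobody-binding loop from a structural relative and enlarge the nanobody with NabFab. You already have a Fab that grips the folded carrier directly, so there is no fusion junction to bend and no reason to borrow an epitope.

1. Mix the carrier with a modest molar excess of Fab, and incubate it on ice.
2. Remove free Fab by gel filtration, and confirm on a gel that the peak contains both components.
3. Screen a few concentrations for thin ice and varied particle orientations.
4. Collect a pilot set and refine the complex. Follow with local refinement of the carrier and the Fab's variable domains.

Judge progress by the detail in the transmembrane helices, as you would with any fiducial. Once bulky side chains start to appear, book the full collection.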